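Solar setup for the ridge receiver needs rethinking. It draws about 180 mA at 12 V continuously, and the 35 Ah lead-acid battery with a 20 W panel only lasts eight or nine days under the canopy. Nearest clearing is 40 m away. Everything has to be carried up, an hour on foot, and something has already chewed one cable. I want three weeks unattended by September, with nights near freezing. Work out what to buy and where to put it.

Put a 50 W panel in the clearing and keep the battery beside the receiver. You use 4.3 Ah daily, so eight days means the shaded panel contributes almost nothing.

1. Buy the panel, a 10 A MPPT controller with temperature compensation and low-voltage disconnect, and 45 m of twin 4 mm² cable with metal conduit.
2. Face the panel towards the equator at about 50°. It needs roughly two full-sun hours daily, so choose 100 W if the clearing is partly shaded.
3. Mount the controller by the battery, fused at the terminal. Replace the battery with a 50 Ah AGM, since repeated flattening has probably damaged it.

If the clearing is poor, swap 120 Ah LiFePO4 batteries (about 13 kg each) every three weeks, charging them at base above freezing.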